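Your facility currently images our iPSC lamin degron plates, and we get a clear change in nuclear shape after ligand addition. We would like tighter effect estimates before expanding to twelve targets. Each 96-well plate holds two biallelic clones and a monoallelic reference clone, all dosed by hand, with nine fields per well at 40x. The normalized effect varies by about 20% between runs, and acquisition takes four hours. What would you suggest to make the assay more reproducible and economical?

I would fix dosing and plate layout first, since hand addition and cell density are the likeliest sources of variation.

- Dose from single-use ligand aliquots with a dispenser, or by multichannel from a premixed plate, keeping DMSO constant at 0.1% or less.
- Standardize seeding, passage range and time since ROCK inhibitor withdrawal, because crowding and contractility both alter nuclear shape.
- Randomize four to six wells per clone and condition, and fill the outer wells with buffer.
- Fix at a set time after dosing. If you image live, four hours of acquisition adds substantial variation in exposure.
- Normalize each clone to its own vehicle wells, and treat the dosed monoallelic clone as a partial-loss group. Destroying subunits already built into a structure can destabilize it despite an untagged allele, so using that clone as the baseline can shrink your effect and amplify noise. This may not hold for lamin or your other targets, so check each monoallelic clone with and without ligand.

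For economy, try four fields at 20x, which cover almost twice the area of nine at 40x and should roughly halve acquisition. Image one plate both ways, and keep 40x with fewer fields if the phenotype depends on fine wrinkles.

Before expanding, use your existing data to split the variance among fields, wells and runs, then test the revised protocol on three independent platings. If runs still differ, measure residual lamin to distinguish uneven degradation from a variable response. Carry one biallelic clone on every future plate as a common standard.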